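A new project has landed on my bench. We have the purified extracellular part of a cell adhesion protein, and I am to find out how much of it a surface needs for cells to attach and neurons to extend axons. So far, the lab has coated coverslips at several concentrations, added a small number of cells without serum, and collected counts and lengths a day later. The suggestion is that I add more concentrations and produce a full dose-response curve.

More concentrations won't help if the glass is doing the work. Cells can attach and grow axons on it even in brief, sparse, serum-free culture, apparently by depositing their own proteins. A strong promoter such as laminin still stands out, but a subtler effect can vanish, with or without polylysine. My priority is to eliminate that background.

1. I'll obtain glass carrying hexagonal arrays of roughly 5 nm gold dots, made by block copolymer micelle nanolithography, and inspect each batch by electron microscopy.
2. I'll let spacing set the dose. With one protein per dot, density is 1.155 × 10⁶/d² per µm², for d in nanometers. Spacings of 30, 55, 70, 85 and 140 nm cover about 1,300 down to 60 molecules/µm². My series should run from near native membrane density to where attachment fails.
3. I'll cover the glass between dots with polyethylene glycol (PEG) silane. Everything else depends on this step.
4. I'll couple thiol-nitrilotriacetic acid to the gold and charge it with nickel.
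5. I'll apply ectodomain, His-tagged at the membrane-proximal end for orientation, at 1 µg/mL in PBS overnight at 4°C. After five washes of 15 minutes each, I'll plate.
6. I'll verify that PEG-only glass holds essentially no cells, and that immunostaining, cells and axons all end at the pattern's border. Laminin will be my positive control.
7. I'll analyze each readout by itself, allowing for thresholds and adding spacings around any step or dip. Axons needn't outgrow those on glass to show that the protein suffices.

Labs disagree about this masking, so I'll include bare glass to check our own background. The shed-protein explanation is an inference, and patterning also alters orientation and uniformity. If I can't get arrays, I won't assume albumin blocking works. Any substitute must first stay cell-free without ligand for the entire culture period.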